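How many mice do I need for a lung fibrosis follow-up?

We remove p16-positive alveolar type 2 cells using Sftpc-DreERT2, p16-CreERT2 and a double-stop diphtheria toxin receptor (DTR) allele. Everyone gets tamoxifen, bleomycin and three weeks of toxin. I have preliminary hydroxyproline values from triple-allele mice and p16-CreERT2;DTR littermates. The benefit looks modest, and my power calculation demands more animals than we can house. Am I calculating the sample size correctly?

Check the effect estimate first. Sftpc-DreERT2 removes one stop across the type 2 lineage. If the other occasionally reads through, repeated toxin could kill p16-negative cells and add collagen. Your controls lack Dre and escape this, so your difference may be the benefit minus that damage.

Estimate it again against Sftpc-DreERT2;DTR littermates given identical tamoxifen, toxin and bleomycin. Keep your current controls and add a both-driver group without DTR if you can. Otherwise, prioritize Sftpc-DreERT2;DTR and disclose the unmatched p16 knock-in and Cre effects.

Then use n ≈ 16 × (SD/difference)² per group for 80% power at a two-sided 5% significance level. If background injury hid a third of the benefit, the required number would more than double. Adding mice would not remove that bias.

The concern rests on sparse liver evidence, so your benefit may simply be small. Check by giving tamoxifen-treated Sftpc-DreERT2;DTR mice the full course of toxin or vehicle without bleomycin, then measuring cell death and collagen. A dark reporter cannot exclude leak, since very little receptor can sensitize cells.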